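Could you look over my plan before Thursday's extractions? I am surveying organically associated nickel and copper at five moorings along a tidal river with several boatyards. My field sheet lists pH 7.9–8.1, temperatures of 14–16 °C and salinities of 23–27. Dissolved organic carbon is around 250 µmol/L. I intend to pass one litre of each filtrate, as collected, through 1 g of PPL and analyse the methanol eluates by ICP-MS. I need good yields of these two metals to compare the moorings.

Your lowest salinity is 23, which means that loading the water as collected is a sound choice for nickel and copper.

Natural pH gives poorer yields when the sample is fresh river water. There, lowering the pH to 2 retains so much more organic matter that it outweighs the dissociation of complexes, and both metals roughly double. By a salinity of about 17 that benefit has gone, and untreated water gives similar or larger amounts. All five moorings are well beyond that point, so go ahead on Thursday.

Keep some filtrate for total dissolved metals, then load each conditioned cartridge slowly. A litre supplies about 0.25 mmol carbon, comfortably below the limit of about 1 mmol per gram. Rinse out the salt, dry under nitrogen and elute with at least 5 mL methanol, weighing what you collect. Dry down a portion, take it up in 1 M nitric acid containing rhodium, and sonicate for 10–15 minutes before analysis. Include replicates and procedural blanks, and compare the moorings in terms of metal extractable by PPL at natural pH.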